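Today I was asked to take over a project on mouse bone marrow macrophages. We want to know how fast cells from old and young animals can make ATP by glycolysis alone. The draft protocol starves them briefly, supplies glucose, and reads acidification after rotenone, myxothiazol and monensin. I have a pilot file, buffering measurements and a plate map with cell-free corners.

I need sugar-free wells for both ages. These drugs can leave an acid signal even without glucose, and neither blanks nor the CO₂ correction will remove it. It might be a sixth of the glucose value, though I cannot assume that for macrophages.

I will treat glutamine-only and pyruvate-only wells identically, convert their rates to apparent capacity B, and report B/G against the glucose capacity G. Then I will compare ages using both G and G − B within each experiment. Subtraction is unvalidated, so I will trust only an age difference that survives both.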